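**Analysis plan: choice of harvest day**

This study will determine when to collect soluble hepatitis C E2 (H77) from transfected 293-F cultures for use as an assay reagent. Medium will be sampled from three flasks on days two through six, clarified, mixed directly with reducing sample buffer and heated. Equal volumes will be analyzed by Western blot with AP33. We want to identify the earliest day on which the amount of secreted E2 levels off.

**Suitability of the readout.** AP33 fails to report soluble H77 E2 on reducing blots after PNGase F digestion, so an empty lane from such a digest cannot show that protein is absent. Our samples go from medium to gel without any glycosidase. AP33 detects E2 in that state and will serve as the sole probe.

**Measurement.** Each blot will carry the full time course from one flask, medium from untransfected cells and a dilution series of purified, undigested E2. We will integrate the entire broad band near 65 kDa, subtract local background and convert the signal to an amount using the standards. Samples above the linear range will be diluted and rerun.

**Interpretation.** Provided that the standards develop normally and transfer is even, a faint band will be recorded as little E2, and a missing band as E2 below the detection limit.

**Decision rule.** We will average the three flasks for each day and harvest on the earliest day that reaches at least 90% of the highest daily mean.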